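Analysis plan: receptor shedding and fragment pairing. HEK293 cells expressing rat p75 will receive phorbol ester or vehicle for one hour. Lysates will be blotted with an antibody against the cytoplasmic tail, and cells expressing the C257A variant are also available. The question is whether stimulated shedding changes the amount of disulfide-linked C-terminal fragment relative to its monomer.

The outcome will be the intensity near 50 kDa divided by that at 25–30 kDa, measured in SDS sample buffer containing 1% β-mercaptoethanol. Reductant-free lanes will not supply this outcome, because the fragment can smear at the monomer's expense, probably as aggregates, making dimerization look greater than it is. The Cys257 link withstands enough reductant to clear that smear, whereas conventional 5% buffer risks removing it.

Support for this concentration is limited, so we will first divide one lysate among 0%, 1% and 5% buffers, with blank lanes between them. We will accept 1% if the smear recedes, the monomer is distinct and the dimer remains. Dimer loss will prompt a lower dose, and lingering smear a slightly higher one. The dose will then be fixed for both groups.

All cells will be lysed cold with protease inhibitors and 10 mM iodoacetamide, and all samples will share one heating and loading schedule. The upper band must vanish on full reduction and be missing from C257A. We will report relative changes alongside the reductant concentration.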